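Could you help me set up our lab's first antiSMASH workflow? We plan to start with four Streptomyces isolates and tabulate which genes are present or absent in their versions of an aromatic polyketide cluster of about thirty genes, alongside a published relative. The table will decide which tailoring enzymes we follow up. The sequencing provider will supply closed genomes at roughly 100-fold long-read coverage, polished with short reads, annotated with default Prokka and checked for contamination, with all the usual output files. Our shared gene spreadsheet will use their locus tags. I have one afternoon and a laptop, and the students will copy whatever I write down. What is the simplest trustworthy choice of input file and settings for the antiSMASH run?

Which file is the natural choice? I would start from Prokka's GenBank file, because antiSMASH keeps its locus tags. Plain FASTA would trigger fresh gene calling and give names that no longer match the spreadsheet.

Could the sequence itself create false absences? Closed, polished, contamination-checked genomes at this coverage leave me little concern about contig breaks, artificial frameshifts or foreign genes.

Could the annotation hide a gene that is really there? It could, because antiSMASH relies on the coding features supplied. Default Prokka discards coding predictions that overlap predicted RNA genes, and GC-rich DNA can produce spurious tRNA calls. A real tailoring gene could therefore vanish from a perfect assembly. I cannot tell whether that affects your cluster, but one false absence could redirect your follow-up.

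Would turning on gene finding rescue it? No, that option only acts on records without gene annotations. Starting from FASTA could, but it sacrifices the tags and can still miss genes. Searching the DNA directly for the few apparent absences is quicker and more decisive.

What about vague product names or cluster boundaries? Matching by protein similarity and gene order makes a label such as "hypothetical protein" harmless. A gene outside the predicted region would be caught by that same DNA search, provided it covers the whole genome. I see no need for looser detection, since type II polyketide core genes are readily recognised.

What would I write down for the students? Upload each Prokka .gbk file to the bacterial antiSMASH web server, keep relaxed strictness and the default analyses with KnownClusterBlast on, and record the version. Run the published relative's GenBank record the same way, then fill in the table by similarity and gene order. As the one precaution, before entering "absent", search the corresponding protein against that isolate's whole-genome .fna file with tblastn. Record an intact match at the expected position that lacks a locus tag as "present, unannotated", with its coordinates.

I am confident this will locate your clusters, and I expect most or all apparent absences to survive the check.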